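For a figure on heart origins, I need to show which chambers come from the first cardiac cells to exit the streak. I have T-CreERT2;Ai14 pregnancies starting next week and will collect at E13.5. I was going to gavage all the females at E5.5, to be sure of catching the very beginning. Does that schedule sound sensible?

Expect sparse label that may include later mesoderm. Early cells express T weakly, and tamoxifen lingers until stronger-expressing cells arrive. Even an early E6 dose labels those later cells about three times more completely.

Instead, spread doses across tightly timed litters from E6 to about E7.5. Within each heart, compare the labelled fraction of each chamber's myocardium. Chambers that lose label soonest as dosing is delayed come from the earliest cells. To show ventricular progenitors directly, induce Foxa2-CreERT2 at E6 plus 21 hours, which spares atria but gives low coverage.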